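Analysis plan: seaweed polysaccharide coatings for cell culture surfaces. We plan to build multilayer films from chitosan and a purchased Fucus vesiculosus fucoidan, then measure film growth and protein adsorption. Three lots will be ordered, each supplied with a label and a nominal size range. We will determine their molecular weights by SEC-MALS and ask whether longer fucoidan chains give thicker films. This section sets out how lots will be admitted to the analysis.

Lots will be admitted on composition, because size cannot establish identity. One product sold as fucoidan gives about 10 kDa by SEC-MALS and absorbs at 1000–1100 cm⁻¹ like a polysaccharide, yet it has no detectable fucose, almost no sulfur and no detectable sugar except mannitol. Its high apparent size is unexplained. The failure rate among other products, including those from Fucus, is unsettled, so all three lots will be tested before purification or coating.

1. We will record an ATR-FTIR spectrum of each dry powder, looking for sulfate near 1210–1260 cm⁻¹ and uronic acids near 1620 cm⁻¹. A lot without the sulfate band will be set aside. The others will continue to step 2, since a powder with that band can still be about two-thirds glucose by sugar profile.

2. We will hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for 2 hours, then dry and redissolve it. Sugars will be quantified by anion-exchange chromatography with pulsed amperometric detection, with fucose, glucose and mannitol among the standards.

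3. We will measure carbon and sulfur by combustion, turning to ICP-OES for trace sulfur. Sulfates per sugar will be estimated as 2.25 × (%S/%C), which assumes six-carbon residues and that all sulfur is bound sulfate.

4. We will compare the results with reference values. Fucose-rich Laminaria japonica and Undaria pinnatifida products have roughly 40% fucose among their detected sugars and nearly one sulfate per sugar. These figures are a starting point for Fucus, and we will check them against published compositions for that species. Under a tenth fucose, with about one sulfate per ten sugars, will count as failure.

Only lots with fucose as a major sugar and substantial sulfate will proceed to SEC-MALS and the analysis of film thickness against chain length. We will replace any others.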